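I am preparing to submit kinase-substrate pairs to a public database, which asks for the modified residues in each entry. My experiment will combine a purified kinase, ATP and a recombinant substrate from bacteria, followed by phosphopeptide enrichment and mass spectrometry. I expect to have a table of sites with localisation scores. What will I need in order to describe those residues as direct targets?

Run the substrate with ATP and no kinase, in at least three separate reactions, beside three complete ones. Substrates made in bacteria can give phosphosites on their own, and a localisation score cannot tell you what added the phosphate. Laboratories disagree in what they find, so examine every batch you use.

Spike all samples equally with β-casein, process and search them identically, and inject a blank and the controls first. Count each site's appearances, since sporadic ones can slip past a single control.

With clean controls, you can write that reproducible sites "were phosphorylated by the kinase preparation". If the controls contain sites, a sensible starting point is to extract peak areas from every run, normalise to β-casein and require a consistent rise exceeding replicate scatter.

For a shared site with no such rise, "detected with and without kinase, and a possible target" is safe. "Direct target" goes too far, as do "not a target" and "phosphorylated by the bacterial host". Submit only the sites that pass, after confirming the key ones independently.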